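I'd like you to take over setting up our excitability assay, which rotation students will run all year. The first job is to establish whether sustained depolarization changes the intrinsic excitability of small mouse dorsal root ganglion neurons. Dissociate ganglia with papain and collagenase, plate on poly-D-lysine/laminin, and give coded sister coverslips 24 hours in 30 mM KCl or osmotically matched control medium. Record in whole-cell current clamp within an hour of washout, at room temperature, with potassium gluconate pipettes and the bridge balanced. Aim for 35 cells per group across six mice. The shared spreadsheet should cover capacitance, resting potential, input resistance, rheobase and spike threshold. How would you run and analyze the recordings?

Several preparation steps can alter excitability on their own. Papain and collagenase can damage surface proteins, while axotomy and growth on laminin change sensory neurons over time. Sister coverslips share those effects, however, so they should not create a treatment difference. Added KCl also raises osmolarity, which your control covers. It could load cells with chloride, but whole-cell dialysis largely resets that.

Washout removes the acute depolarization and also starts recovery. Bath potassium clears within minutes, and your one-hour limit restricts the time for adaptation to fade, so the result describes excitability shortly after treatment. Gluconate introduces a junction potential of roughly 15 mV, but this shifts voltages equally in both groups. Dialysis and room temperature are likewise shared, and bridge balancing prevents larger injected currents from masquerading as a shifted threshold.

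The comparison is therefore fair, but could excitability change without moving any of the five measurements? None describes anything beyond the first spike, and rheobase is usually found with square steps. One plausible adaptation to a day of depolarization is a reduction in available sodium current. An abrupt step can reach threshold before many channels inactivate, so a neuron with less reserve may still fire once at onset, at about the usual current and voltage. During a slow depolarization or a train, inactivation has time to build, and the same neuron may fall silent. Students who stop at the first step-evoked spike could then report unchanged excitability despite a substantial loss.

I would have them measure capacitance, resting potential and input resistance, hold at −60 mV, and find step rheobase and threshold. Every cell would then get two additions: one-second ramps of increasing amplitude up to 1 nA, and one-second steps at one to four times rheobase, with spikes counted.

The main outcomes would be ramp rheobase and the fraction responding to ramps, analyzed with mouse accounted for. A cell that spikes to steps but never to ramps is a result, and stays in the analysis as censored at the ceiling.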